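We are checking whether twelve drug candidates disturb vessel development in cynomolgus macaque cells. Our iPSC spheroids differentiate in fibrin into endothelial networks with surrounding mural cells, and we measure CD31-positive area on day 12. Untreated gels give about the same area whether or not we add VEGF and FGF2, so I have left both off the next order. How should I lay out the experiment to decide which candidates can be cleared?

You could clear a candidate that abolishes vessels when VEGF and FGF2 are present. These factors favour outward sprouting over assembly inside spheroids, so equal control areas can conceal different drug sensitivities.

Reorder them. After induction, test every candidate in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2, on one plate. Compare each with vehicle in the matching medium, inspect vessel shape as well as area, and flag damage in either. The evidence comes from limited work in one line, so first check around day 6 that supplements increase sprouting in yours.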